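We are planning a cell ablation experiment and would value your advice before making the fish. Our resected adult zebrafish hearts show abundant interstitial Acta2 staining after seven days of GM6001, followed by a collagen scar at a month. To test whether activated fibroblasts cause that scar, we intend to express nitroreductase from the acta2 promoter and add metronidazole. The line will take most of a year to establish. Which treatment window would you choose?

Staining like yours arises when metalloproteinase inhibition increases an interstitial Acta2+ population that does not carry a col1a2 fibroblast reporter. Fibroblasts themselves answer resection by inducing postnb and fn1a/b, with no detectable gain in acta2. Your line could thus spare the intended targets while killing unidentified cells and vascular smooth muscle.

Settle the driver before the window. Stain col1a2 reporter hearts for Acta2, nuclei and fli1a, which distinguishes col1a2-expressing endocardium. Sample uninjured fish, then drug and vehicle groups on days three and seven. Leaving out vessels, score around 650 cells per heart and work out what proportion of Acta2+ cells is reporter-positive. If it is near zero, as I expect, confirm by lineage tracing and choose a fibroblast driver. One candidate is tcf21, though it also targets epicardium. Time the ablation by fibroblast postnb and fn1a/b induction.

Overlap is untested beyond the first week, so check later stages yourselves. Fibroblasts may well contribute to your scar, but your proposal should neither blame the Acta2+ cells nor call them "myofibroblast-like".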